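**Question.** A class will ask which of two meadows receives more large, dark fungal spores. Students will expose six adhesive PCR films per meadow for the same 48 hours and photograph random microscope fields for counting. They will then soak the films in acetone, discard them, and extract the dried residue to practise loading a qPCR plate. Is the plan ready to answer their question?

**Model answer.** The catch is separated from its collector, which is then thrown away. Anything lost at such a step is missing from every later measurement, so a rich sample can appear empty. Indeed, acetone soaking of spore-laden film can abolish the qPCR signal, whereas bead-beating a film with a durable adhesive recovers about as much DNA as pipetted spores. The reason is unknown.

To mislead, however, the loss must come before the measurement on which the conclusion rests. Here the meadows are compared from photographs taken while the spores are still in place. The practice plate may well stay blank, but that cannot change a count.

The plan can run as written. Count equal areas on each film, and compare the meadows with each film as one replicate.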